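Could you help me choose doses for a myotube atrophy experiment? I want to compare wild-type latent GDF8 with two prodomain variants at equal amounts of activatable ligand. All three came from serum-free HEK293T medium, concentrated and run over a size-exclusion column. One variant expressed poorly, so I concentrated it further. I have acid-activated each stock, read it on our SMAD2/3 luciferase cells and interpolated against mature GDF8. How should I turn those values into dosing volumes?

Remeasure the stocks before setting doses. Size exclusion leaves host proteins behind, and your reporter also responds to TGFβ and activins. A latent contaminant would be silent before acid and dose-dependent afterward, and your curve would count it as GDF8. The poorly expressed variant is most at risk, so you could underdose it and mistake that for a prodomain effect. Evidence for this background is limited and its source is unidentified, so measure it in each preparation.

1. Purify empty-vector medium identically, pooling the same fractions. Match starting volume and concentration factor, including the extra concentration of your weak variant.
2. Hold stocks, mocks and buffer at pH 2.5 for one hour, then neutralize. Keep untreated aliquots.
3. Assay several non-saturating dilutions with and without 100 nM GASP1, which selectively blocks GDF8 and GDF11. Confirm that it silences a comparable dose of mature GDF8. Follistatin and receptor kinase inhibitors are less selective.
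4. Convert every response to mature GDF8 equivalents first, because the curve is nonlinear. Calculate (equivalents without GASP1 − equivalents with GASP1) × dilution factor. Your doses depend on this number.
5. The subtraction assumes additive activities, so check that dilutions agree and that standard spiked into activated mock is recovered.
6. Compare the GASP1-resistant signal with the activated mock. They should be similar. Activity in mock but not buffer points to material from the medium. If background dominates, purify further.
7. Add untreated complexes to reporter cells transfected a day earlier with the tolloid protease TLL2. Include mock, GASP1 and cells without TLL2. This confirms activity without acid, although activation efficiency may differ.

Then calculate dosing volume as target concentration × final culture volume ÷ GASP1-sensitive stock concentration. Report doses in mature GDF8 equivalents. They do not measure mass released, since active ligand can remain bound to its prodomain. Give control myotubes matched mock, because the host proteins are still in your stocks.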